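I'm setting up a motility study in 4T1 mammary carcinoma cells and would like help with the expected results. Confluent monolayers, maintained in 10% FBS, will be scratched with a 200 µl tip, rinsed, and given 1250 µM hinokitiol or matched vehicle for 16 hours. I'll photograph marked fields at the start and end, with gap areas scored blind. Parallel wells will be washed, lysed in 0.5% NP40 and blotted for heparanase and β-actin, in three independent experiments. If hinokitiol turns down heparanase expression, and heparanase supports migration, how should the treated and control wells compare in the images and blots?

The concentration decides this experiment. Hinokitiol is a lipophilic iron chelator and metal ionophore that typically inhibits growth or kills cultured tumour cells at roughly a few to a hundred micromolar. At 1250 µM, about 0.2 mg/ml, you are at least tenfold above that range. Confluence, serum and a 16-hour exposure may soften the effect, but are unlikely to cover such a margin, and only the treated wells bear it.

Injured cells stop crawling whatever their heparanase level, so an open gap would appear whether or not your hypothesis is right. Blind scoring cannot separate those explanations. The blot has the same weakness: washing discards detached cells, and those remaining may have reduced protein synthesis generally. Actin is abundant and long-lived, so an even actin band would not establish that they were healthy.

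Check first that the intended dose wasn't 1250 nM. Then run a 16-hour series, perhaps 0.3 to 100 µM, on confluent cells, with live/dead counts that include floating cells. At a dose that preserves viability and cell number, your hypothesis predicts a wider remaining gap and a lower heparanase-to-actin ratio than with vehicle.

As written, expect controls to close much of the gap and retain their heparanase band, while treated wells will most likely show an open gap, rounded or detaching cells, lower protein yield and weaker heparanase, possibly with weaker actin. That difference could not be attributed to specific suppression of heparanase or migration.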